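A soil scientist would take it for granted that washing improves a mineral fraction separated in heavy brine. I've been reading that organic carbon leaves with the salt, probably as particles disperse and organic matter dissolves. My general note is that purification can take away the very component being sought.

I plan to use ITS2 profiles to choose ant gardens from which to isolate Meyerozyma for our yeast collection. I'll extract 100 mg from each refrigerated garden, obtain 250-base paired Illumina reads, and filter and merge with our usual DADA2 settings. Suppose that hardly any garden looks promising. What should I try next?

My screen includes a purification too, and anything especially prone to removal will seem scarce. The discarded reads are my washings, and Meyerozyma could be the carbon, since its forward reads can fall apart near base 200. I might throw out my best source gardens.

The soil remedy is to stop washing, but merely loosening maxEE probably won't help me, because bad tails still hinder merging. A genus lost through quality collapse is recovered by trimming each read before the filter sees it. Before collecting again, I'll remove primers from the raw files, run paired-end Trimmomatic with SLIDINGWINDOW:5:20, and filter intact pairs with truncLen=0, maxEE=c(2,2) and minLen=50. After relearning errors, denoising and merging, I'll rank the gardens afresh.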